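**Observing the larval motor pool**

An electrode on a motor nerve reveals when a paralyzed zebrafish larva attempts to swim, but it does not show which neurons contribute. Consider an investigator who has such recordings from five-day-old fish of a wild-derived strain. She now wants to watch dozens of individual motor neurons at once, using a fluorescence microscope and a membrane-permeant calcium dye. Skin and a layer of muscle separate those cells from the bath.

Only the skin needs to come off. Both flanks of the anesthetized larva are peeled, and the intact muscle is soaked in roughly 40 µM Calcium Green-1 AM for a full hour in the dark, then washed. Peripheral axons are thought to admit the dye, labeling some 85% of nearby motor neurons and little else, including few sensory neurons. Dissecting further risks destroying this route and loading interneurons. Because the coverage estimate is provisional and comes from Rhod-2 AM, it is worth checking with that dye in fish whose motor neurons express GFP.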